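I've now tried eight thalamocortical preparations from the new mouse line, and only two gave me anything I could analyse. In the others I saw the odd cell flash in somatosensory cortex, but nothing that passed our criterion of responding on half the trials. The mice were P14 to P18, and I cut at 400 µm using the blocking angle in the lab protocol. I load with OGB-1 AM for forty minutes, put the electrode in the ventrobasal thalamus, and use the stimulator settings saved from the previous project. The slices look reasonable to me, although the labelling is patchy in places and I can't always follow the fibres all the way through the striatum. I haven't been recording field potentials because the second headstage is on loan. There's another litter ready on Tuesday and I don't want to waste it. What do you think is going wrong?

Most likely, the thalamocortical fibres are being cut. They curve through the striatum, usually only one or two slices per hemisphere retain the connection, and a small blocking error loses it. That fits the fibres you can't follow, and the lab angle may not suit this age or line. Next I'd suspect loading, since bath-applied OGB-1 AM labels neurons poorly by the third week, and then the inherited stimulus settings.

One test separates these fairly well. When thalamic stimulation fails, move the electrode to the white matter beneath the imaged barrels. If cells now respond, the cortex and dye work, and the problem is the pathway or thalamic stimulus. If they don't, puff on high-potassium ACSF. A good response points to the electrode or stimulator, while a poor one points to loading or slice health.

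On Tuesday, start with the youngest animals. Check your block against the Agmon and Connors geometry, roughly a 10 degree ramp and a 55 degree cut to the midline. Cut at 450 to 500 µm, keep the slices in order, and choose those with continuous bundles from the internal capsule towards barrel cortex. If your remaining headstage is free, use it for a layer 4 field recording before loading. A negativity within a few milliseconds of thalamic stimulation is a quick screen for connection.

Run a fresh current series, around 20 to 300 µA with 0.2 ms pulses, and try five pulses at 20 Hz, since somatic calcium signals miss subthreshold input. For patchy loading, use fresh dye with Pluronic and good oxygenation, or pressure-inject it into layer 4. Keep your response criterion as it is.

If the thalamus still gives nothing, stimulating the internal capsule may save the day, although it is less selective for thalamic axons. Include wild-type littermates if you have them. I'd only suspect the line itself if their slices work and the mutants' consistently fail under the same conditions.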